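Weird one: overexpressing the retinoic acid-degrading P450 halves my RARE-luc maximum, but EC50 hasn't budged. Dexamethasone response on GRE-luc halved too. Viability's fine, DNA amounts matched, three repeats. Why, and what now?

My best bet is that the P450 construct is reducing reporter expression generally. Retinoic acid breakdown should mainly shift the EC50 to the right, and it wouldn't explain the dexamethasone result.

The causes worth considering, likeliest first, are these:

- The expression plasmid competes for transcription and translation capacity. Matching DNA mass doesn't match that load, because empty vector makes little protein. Use less plasmid or a weaker promoter, and balance with an unrelated protein in the same backbone.
- Excess P450 burdens the ER or disturbs heme or redox balance, which can happen with normal viability. Lower expression is again the fix.
- If you're reporting ratios, the normaliser may have gone up. Check the raw firefly and Renilla counts first, and change the normaliser's promoter if it is responsible.

Look at fold induction in your existing data too. If basal and maximum signals both halved, that supports a general scaling effect.

Then run one experiment with about 0, 3, 10 and 30 ng of P450 plasmid per well of a 96-well plate, including your current dose and keeping total DNA constant. Test RARE-luc, GRE-luc and constitutive firefly, alongside an unrelated ER membrane protein and, if available, a catalytically dead P450. If the unrelated protein also suppresses everything, it's expression load. If only the active P450 does, catalysis matters, and a CYP26 inhibitor such as talarozole should reverse it. Catalysis can itself disturb cells generally, so you still need the GRE-luc control. If constitutive firefly is spared, look at something the two receptors share, such as coactivators.

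The unchanged EC50 also means you have no evidence yet that the enzyme is depleting retinoic acid. Confirm the protein by western blot, then repeat the curve at a plasmid dose that spares GRE-luc. Use a smaller medium volume so that the cells can deplete the ligand, and include TTNPB, an agonist resistant to CYP26. A rightward shift for retinoic acid alone is the result you want. If transient expression stays troublesome, move to an inducible stable line. Or, if your cells make their own CYP26, skip overexpression and let retinoic acid accumulate with talarozole. This won't be cleaner in every system, so check that the retinoic acid curve shifts left while TTNPB and dexamethasone responses stay put.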